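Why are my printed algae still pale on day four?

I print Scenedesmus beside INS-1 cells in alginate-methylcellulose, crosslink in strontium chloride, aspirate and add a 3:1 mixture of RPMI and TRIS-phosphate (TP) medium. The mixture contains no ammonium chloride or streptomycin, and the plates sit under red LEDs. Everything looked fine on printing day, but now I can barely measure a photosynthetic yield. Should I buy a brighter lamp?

Change the transfer first. Going directly from strontium into RPMI-based medium can slowly kill Scenedesmus even when the ingredients are compatible, and more light will not revive it.

On your next print, remove the crosslinker and immediately submerge the whole construct in plain TP for five minutes. Then switch to your mixture. Use a timer, because a quick rinse helps little. Nobody knows why this works, so do not assume buffer will do. The evidence covers only one strain, so compare soaked, unsoaked and TP-only algal prints over a week.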